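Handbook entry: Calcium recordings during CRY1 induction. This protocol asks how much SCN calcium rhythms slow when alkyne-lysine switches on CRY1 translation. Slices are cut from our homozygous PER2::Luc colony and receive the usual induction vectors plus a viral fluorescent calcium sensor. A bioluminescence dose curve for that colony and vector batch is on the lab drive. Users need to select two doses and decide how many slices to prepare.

1. Take the expected period changes straight from the existing curve, because the mouse line is unchanged. Estimates need raising when CRY1 work moves from PER2::Luc to pCry1-Luc, where PER2 is native and lengthening can be about twice as large. Here every slice still carries the fusion, whichever signal is recorded, and the sensor modifies neither CRY1 nor its partners.

2. Choose two doses that clearly lengthen period on that curve, and include vehicle. There is no reason to expect a lower threshold in the same tissue.

3. Prepare about 19 × (SD/effect)² + 1 slices per group, using the smaller expected effect. This gives 80% power for two comparisons with vehicle. Use an SD from calcium recordings if available, since fitting precision can differ, and keep spares for damping at the top dose.

4. Fit several cycles before and during treatment. Calcium peaks earlier than PER2, but a fixed offset cannot change steady-state period.

5. Wash out the alkyne-lysine and keep recording, because reversal helps distinguish induction from drift in the culture.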